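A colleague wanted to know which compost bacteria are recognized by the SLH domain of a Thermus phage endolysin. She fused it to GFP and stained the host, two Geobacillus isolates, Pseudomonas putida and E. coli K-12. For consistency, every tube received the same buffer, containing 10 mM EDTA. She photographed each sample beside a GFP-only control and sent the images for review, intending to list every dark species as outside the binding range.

The images cannot yet support that list. GFP alone checks for sticking by the tag, but nothing here checks whether the buffer erased real binding. While EDTA opens the envelope, it also sheds lipopolysaccharide and damages S-layers, either of which might carry a ligand.

She should regrow all five strains and stain matched portions with and without EDTA. That includes E. coli, since lacking the familiar peptidoglycan-linked polysaccharide does not rule out SLH binding. It also includes Geobacillus, which has no outer membrane but can still lose labeling.

The untreated portions define the native binding range. A strain that glows only there belongs in the range as an EDTA-sensitive binder. Only darkness in both portions justifies the words "no detectable binding," and until then her dark samples remain unresolved. Unexpected positives should be intact under phase contrast and unlabeled by a binding-site mutant already shown to fail on the host.

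How commonly EDTA hides binding is unknown, and a lost signal would not identify the ligand. The repeat will show whether her own list is affected.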